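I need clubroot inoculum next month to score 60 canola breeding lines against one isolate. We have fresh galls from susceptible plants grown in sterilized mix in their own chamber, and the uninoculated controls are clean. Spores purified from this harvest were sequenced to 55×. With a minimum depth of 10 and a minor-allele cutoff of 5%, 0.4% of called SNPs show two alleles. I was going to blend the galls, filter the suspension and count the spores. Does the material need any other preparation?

Clubroot galls often contain several genotypes, which appear as mixed SNP calls, whereas the spores within one host cell seem to be mostly of one genotype. When mixed calls are common, you should therefore raise isolates from individual intact, washed cells and check their purity before testing resistance. Your harvest, however, shows only 0.4% mixed calls, at adequate depth and with filters that would reveal a mixture. It already meets the standard of about 1% or less. Blend, filter, count and inoculate as planned, and describe the isolate as nearly pure.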